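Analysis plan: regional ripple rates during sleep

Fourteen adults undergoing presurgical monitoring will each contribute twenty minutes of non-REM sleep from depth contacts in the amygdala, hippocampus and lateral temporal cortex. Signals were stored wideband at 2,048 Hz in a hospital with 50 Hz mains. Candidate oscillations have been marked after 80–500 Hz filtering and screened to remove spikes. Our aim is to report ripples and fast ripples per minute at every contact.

The filter's 80 Hz edge borders the gamma range, whose brief bursts are spectrally wide enough to trigger detection and oscillatory enough to survive spike screening. Frequencies read after filtering would therefore overstate ripple rates. We will instead locate each event's peak in a Stockwell spectrum of the unfiltered trace, at the envelope maximum, over 60–500 Hz. Peaks under 80 Hz will receive their own gamma rate, and the remainder will be divided at 250 Hz. We provisionally allow for about one event in five being gamma and will report each participant's actual proportion.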